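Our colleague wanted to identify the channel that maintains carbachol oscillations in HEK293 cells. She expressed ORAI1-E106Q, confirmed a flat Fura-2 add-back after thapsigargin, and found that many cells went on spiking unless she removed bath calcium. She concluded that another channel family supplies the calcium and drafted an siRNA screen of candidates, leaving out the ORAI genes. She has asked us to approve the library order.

The order should wait, because ORAI has not been excluded. Channels that incorporate E106Q can still conduct, and a flow invisible to Fura-2 is probably enough to recharge stores. That would explain both the spiking and its need for bath calcium. The mutant does largely halt oscillations in HSG cells, but HEK293 cells can escape it.

Since this explanation rests on inference, she should test it directly. She should image wild-type, E106Q and ORAI triple-knockout cells together in 2 mM Ca2+ with about 10 µM carbachol, then challenge each with 5 µM Gd3+. The knockout is the essential reference, since Gd3+ can also block other channels. She should report spike frequency and the oscillating, plateau and nonresponding shares per coverslip, as partial inhibition can turn plateau cells into oscillators.

If knockouts stop after a few spikes and Gd3+ brings the mutant cells to the same level, residual ORAI entry is the likely supply, and her library omits the relevant genes. Sustained, calcium-dependent spiking in the knockouts would justify the screen.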